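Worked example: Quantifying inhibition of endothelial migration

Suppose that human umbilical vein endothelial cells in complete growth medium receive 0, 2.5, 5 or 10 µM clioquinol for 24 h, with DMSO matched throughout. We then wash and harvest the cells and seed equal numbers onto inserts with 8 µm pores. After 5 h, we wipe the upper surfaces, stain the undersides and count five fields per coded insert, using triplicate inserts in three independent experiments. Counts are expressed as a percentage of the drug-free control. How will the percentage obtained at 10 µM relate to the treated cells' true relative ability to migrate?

A misleading count despite matched DMSO and coded inserts would trace back to seeding, since equal cell numbers need not mean equal numbers of living cells. Clioquinol can be toxic as a metal ionophore, and dying cells would fail to cross. However, washing removes detached dead cells, and recounting corrects for earlier losses or slowed growth. To mimic a 50% inhibition, about half of the harvested, previously adherent cells would have to be dying, whereas 10% would only turn a true 50% into 45%. Extensive hidden death is unlikely at 10 µM for 24 h in complete medium, where serum binds some drug and no extra copper or zinc is supplied. Dye exclusion during counting would check for it cheaply.

Recovery after washout could pull the result towards the control. However, the assay lasts only 5 h and measures the ability the pretreated cells actually have during that period. It is also too short for proliferation to contribute much.

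The percentage at 10 µM should therefore approximate the treated cells' true relative ability to migrate. A count of 40% of control, for example, indicates that they cross about 40% as readily over those 5 h.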